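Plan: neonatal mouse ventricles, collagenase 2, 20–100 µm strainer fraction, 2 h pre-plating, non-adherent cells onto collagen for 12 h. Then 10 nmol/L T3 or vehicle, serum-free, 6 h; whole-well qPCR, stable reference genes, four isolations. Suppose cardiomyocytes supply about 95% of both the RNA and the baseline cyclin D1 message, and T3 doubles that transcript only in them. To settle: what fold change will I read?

I should read about **1.95-fold** relative to vehicle, which is effectively a doubling.

Setting baseline cyclin D1 message to 1, cardiomyocytes contribute 0.95 and all other cells 0.05. After T3, the total is (0.95 × 2) + 0.05 = 1.95. Stable reference genes leave that ratio unchanged, so ΔΔCt will be about −0.96 with efficient amplification.

Some fibroblasts and other non-muscle cells will survive the straining and pre-plating, and whole-well qPCR includes their RNA. To distort the result, they would need to supply a large share of the cyclin D1 message or respond strongly to T3. Here they supply 5% and do not respond, and six serum-free hours leave little opportunity for the cell mixture to diverge between wells. They only dilute the change from 2.00 to 1.95, a difference of about 0.04 cycles that is below ordinary qPCR scatter.

I will compare T3 with vehicle within each isolation, analyse the four paired ΔCt differences, and report the roughly twofold induction as a cardiomyocyte response.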